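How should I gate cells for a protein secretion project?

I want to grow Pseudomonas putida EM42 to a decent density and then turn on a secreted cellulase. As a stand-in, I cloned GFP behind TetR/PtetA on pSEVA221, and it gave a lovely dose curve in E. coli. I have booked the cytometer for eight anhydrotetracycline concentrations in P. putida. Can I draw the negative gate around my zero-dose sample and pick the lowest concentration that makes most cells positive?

Best answer: That gate could label a fully expressing culture as negative. A TetR/PtetA cassette that behaves well in E. coli can run almost flat out in P. putida with no inducer, and a low-copy backbone does not prevent it. With your combination, I would expect roughly 1-fold induction. You may be picturing your old curve with a raised floor, but all eight samples could be equally bright.

Use the booking like this instead.

1. Make sure the GFP plasmid has precisely the regulatory cassette and backbone intended for the cellulase.
2. Prepare reporter and empty-vector cultures of both species. The empty vector defines your negative gate, while E. coli confirms that the plasmid and inducer stock work.
3. Split the reporter cultures, giving one half 0.5 µM anhydrotetracycline and the other none. Measure at zero, one and two hours, keeping settings fixed within each host.
4. Take median fluorescence and work out fold induction as (induced − empty)/(uninduced − empty), with the matching host's blank.
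5. Overlay the histograms. Two bright peaks on top of each other, with a ratio close to one, mean the promoter is constitutive. Run your eight doses only if the peaks move apart.
6. If it is constitutive, retune the regulator or choose another, then repeat the test. Your plan depends on timing, and otherwise the cells would make cellulase throughout growth.
7. If you add a separate switch for the secretion machinery, check its actual output with and without its inducer too.

Do run the test before discarding anything. The warning rests on a single cassette in one lineage at one dose, and nobody has established the mechanism. Tet performance in P. putida varies widely between labs, and some designs bearing the very same name induce well. The label on your plasmid map cannot settle it.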